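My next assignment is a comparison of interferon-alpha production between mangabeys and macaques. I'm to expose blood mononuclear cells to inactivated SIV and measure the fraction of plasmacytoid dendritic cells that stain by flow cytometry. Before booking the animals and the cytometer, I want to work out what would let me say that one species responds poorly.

I can't assume that waiting builds signal. Both species' mRNA climbs several hundredfold in 2 hours, the mangabeys' subsides first, and brefeldin A won't retrieve secreted protein. The case that late blocking costs staining, and that idle hours badly dull mangabey cells, is only anecdotal, but avoiding both is easy.

I'll stimulate both species equally promptly, block with 10 µg/ml at 2 hours, and stain at 18, including unstimulated wells. Weak staining will send me back to several animals, comparing no delay with 4 hours and blocks at 2, 4 and 8. I'll write "deficient" only if promptly processed cells remain weak at the best block.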